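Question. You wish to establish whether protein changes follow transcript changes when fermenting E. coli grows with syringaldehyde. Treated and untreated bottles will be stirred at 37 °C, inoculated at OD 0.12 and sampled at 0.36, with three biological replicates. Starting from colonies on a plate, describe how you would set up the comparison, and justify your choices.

Model answer. The measured growth period is short, and what precedes it is unspecified. Physiological states often persist after their causes end, so a standard test can give different answers after different preparation. Mice housed alone before watching others learn a fear, for example, can later learn it less well than group-housed observers, for unknown reasons.

Here the preparation is the preculture, which accounts for a third of the sampled biomass. Its transcripts vanish quickly, while most proteins must be diluted by growth. An untreated overnight can accumulate acetaldehyde and express aldehyde defences more strongly than a treated overnight. Real induction could then appear in mRNA alone and be misread as post-transcriptional control.

I would therefore guard against a control preloaded with the target proteins, although the evidence for this effect is indirect. Matched-medium overnights would not suffice, nor would an absence of standard stationary-phase genes. I would maintain both precultures in exponential growth for about eight doublings, which reduces a twentyfold level to under 10% excess, and measure any discordant protein in both inocula before proposing regulation.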